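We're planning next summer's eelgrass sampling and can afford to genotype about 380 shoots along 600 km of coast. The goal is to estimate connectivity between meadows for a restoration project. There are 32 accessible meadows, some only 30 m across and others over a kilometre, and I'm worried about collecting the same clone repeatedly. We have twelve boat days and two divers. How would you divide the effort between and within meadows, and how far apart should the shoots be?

I'd sample about 24 meadows at 15 shoots each, leaving 20 genotypes for replicates and failures. That means two meadows per boat day, so decide beforehand which to drop in bad weather. Cover the whole coast, prioritising likely donors and meadows near restoration sites, with some pairs only a few kilometres apart.

Space shoots about 5 m apart on parallel transects, keeping the same layout everywhere so clonal richness is comparable. Three rows of five will fit your smallest meadows. Record positions, dry clean basal leaf tissue in silica, and collect spares, including distant patches in large meadows.

No spacing guarantees different clones, so count each only once per meadow for allele frequencies. If local meadows are highly clonal, or you need migrant assignment, choose 15 meadows with 24 shoots each.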